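In warm, low-chlorine recirculating plumbing, Legiolert false positives can dominate one sampling point and repeatedly saturate its trays while another point in the same system gives true positives. Converting positive wells straight into a most probable number (MPN) then suggests a *Legionella pneumophila* hot spot, inviting needless remediation or a wrong verdict on treatment.

Most positive wells at such a point lack detectable *L. pneumophila*. The likely explanation is that other bacteria react with the kit's substrate. *Pseudoxanthomonas indica* can be cultured from these wells, although another organism, such as *Pseudomonas aeruginosa*, could be producing the color. Either way, a color change cannot prove what grew, and confirmation at one location does not validate another.

Legiolert false positives also occur elsewhere, but this location-specific pattern is known from a single port on a PVC loop treated with copper and silver. How common it is isn't established, and different flora or sample pretreatment might change it. In similar plumbing, confirm every location at the start, and any tray that is saturated, surprising or decisive.

Before discarding those trays, test randomly chosen positive wells from each by *L. pneumophila* qPCR. This extra work exposes false positives but does not give a corrected concentration. Five to ten wells is a reasonable start. Include an aliquot spiked with *L. pneumophila*, and if it fails to amplify, dilute or purify the well contents and repeat.

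For an independent comparison, at the cost of more labor, collect 1 L and concentrate 850 mL on a 0.45 µm filter for qPCR and plating on buffered charcoal yeast extract agar. Plate with and without heat treatment at 50°C for 30 minutes, and incubate at 36°C for 5 days. Saturated trays alongside plates without *L. pneumophila* point to interference. False positives do not prove that the pathogen is absent, and qPCR cannot distinguish live cells from dead ones.

Reading trays directly is right for pure cultures in sterile buffer with clean blanks. Well confirmation is also unnecessary when only presence matters and plates from the same sample have already grown confirmed *L. pneumophila*. Urgent protection of vulnerable people should never wait for confirmation.

If a location's wells consistently confirm, report its MPN and move to spot checks, rechecking when conditions change. If wells fail while the spike amplifies, treat that location's MPN as unreliable, keep confirming its trays, and judge treatment from plates and confirmed results.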